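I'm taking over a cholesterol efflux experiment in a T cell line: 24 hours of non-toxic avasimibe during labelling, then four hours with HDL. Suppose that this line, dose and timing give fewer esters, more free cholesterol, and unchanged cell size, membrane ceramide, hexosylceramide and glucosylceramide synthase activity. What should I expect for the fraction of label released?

I'm predicting membrane behaviour from a drug's nominal target, which fails when a second target also remodels the membrane. Avasimibe poses that problem in activated primary human CD4+ T cells, where it suppresses glucosylceramide synthase, raising ceramide and lowering hexosylceramide. Untangling that takes pactimibe and eliglustat, to block esterification and the synthase separately.

But the rival explanation needs the synthase to slow down. Under my exact conditions, its activity, substrate and product all hold steady, so this confound is unlikely and needs no extra arms.

The ordinary prediction stands. HDL accepts free cholesterol, whereas stored esters must first be hydrolysed, so I expect fractional release to rise, though I can't say how far. I'll run drug against vehicle, subtract the no-HDL background, and report released label over total label.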